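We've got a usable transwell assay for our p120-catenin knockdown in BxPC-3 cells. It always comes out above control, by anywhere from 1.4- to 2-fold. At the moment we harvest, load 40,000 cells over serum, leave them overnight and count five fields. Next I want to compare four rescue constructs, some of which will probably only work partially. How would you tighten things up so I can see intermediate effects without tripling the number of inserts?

I'd start by counting much more of each membrane and tightening the loading, since neither costs extra inserts. Half rescue of a 1.4-fold effect is only 1.2-fold, which five fields can easily miss.

- Image the whole underside. Swab the top, stain with DAPI, tile at 4x or 10x and count nuclei in Fiji with fixed settings, excluding the rim. If you can't tile, count 10 to 15 predetermined fields blind.
- Measure the input. Count each suspension twice, remix before loading and seed the same volume into a 96-well plate. Read some wells after attachment to correct for loading, and others at the endpoint to catch growth differences.
- Try letting junctions form first. Harvesting breaks the junctions p120 supports, so controls may cross before rebuilding them, shrinking your effect. Seed 40,000 cells per 6.5 mm insert, or more if they don't touch, leave for 12 hours with serum-free medium on both sides, then move the insert over serum. This may not help in BxPC-3, so pilot it beside your current setup. At transfer, check spare inserts for junctional E-cadherin in controls and for early crossing.
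- Standardise the harvest. BxPC-3 cells clump, and p120 status may change how easily they separate. Use cultures at 70 to 80% confluence, fix the dissociation time, pass them through a 40 µm strainer and count afterwards.
- Fix the timing and serum lot. Run one pilot with control and knockdown at about 12, 18 and 24 hours, then keep the time with the best separation before the underside gets crowded. If you keep direct loading and the serum response is weak, try starving overnight in 0.5% serum.
- Match rescue expression. Use knockdown-resistant constructs, ideally in pools sorted for near-endogenous levels. Check by immunofluorescence, because full rescue in half the cells looks like partial rescue.

Run control plus empty vector, knockdown plus empty vector and all four rescues together in duplicate, making 12 inserts per run. Include full-length wild-type p120 as a benchmark if it isn't among the four. Plan on about four independent runs, adjusting that from the pilot's scatter, as extra days help more than extra replicate inserts.

Analyse log counts with run as a blocking factor, comparing each construct with knockdown and reporting confidence intervals. Expect to distinguish full, partial and absent rescue at best. To rank two similar partial constructs, add junctional E-cadherin staining or a dispase fragmentation assay, bearing in mind that these report on adhesion.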